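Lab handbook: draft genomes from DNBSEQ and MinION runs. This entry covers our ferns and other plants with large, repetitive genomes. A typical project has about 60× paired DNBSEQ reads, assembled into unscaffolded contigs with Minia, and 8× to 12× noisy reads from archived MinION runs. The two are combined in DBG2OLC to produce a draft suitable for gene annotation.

1. Plot each contig's reported k-mer abundance against its length. Long contigs reveal the single-copy depth, which nominal coverage overstates.

2. Keep only contigs longer than about 300 bp and within the band, starting at 50% to 150% of its center. This step matters most. Whatever the sequencer, contigs act as overlap anchors, so loading them all lets collapsed repeats join unrelated reads while errors and fragments contribute little.

3. Accept the loss of most contigs and perhaps 40% of their bases. The MinION reads can supply the missing sequence, and the draft may become both larger and more continuous.

4. For heterozygous plants, also try a lower depth limit, because half-depth contigs may be true alleles.

5. Assemble filtered and complete sets with identical parameters, setting `LD 0` to rebuild the compressed reads. Compare N50 and total length, since filtering has had little testing across species.

6. Carry the chosen contig set into consensus, polish with short reads, and inspect BUSCO scores and read mapping, because faulty joins and duplicates also increase length.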